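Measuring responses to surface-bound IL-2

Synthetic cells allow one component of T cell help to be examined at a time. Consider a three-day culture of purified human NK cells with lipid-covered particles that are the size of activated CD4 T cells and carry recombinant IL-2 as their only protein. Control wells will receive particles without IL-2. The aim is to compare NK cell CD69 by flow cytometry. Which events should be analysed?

Use the conventional NK gate. It becomes unreliable when the culture partners are real activated CD4 T cells: three days with autologous, bead-activated cells leaves a share of NK cells staining for CD3 or dimly for CD4. Those cultures call for dye-labelling the NK cells beforehand. The particles in this design, however, carry only recombinant IL-2. They bring no T cells or T cell material into the well, so that loss does not arise.

Verify the purity of the starting NK cells, and give both conditions the same number of particles per cell. At harvest, resuspend thoroughly and stain with a viability reagent and antibodies to CD56, CD3, CD4 and CD69. Run particles alone to see where they fall on the plots and exclude them. Next, take live singlets that are CD56-positive and negative for both T cell markers. Place the CD69 boundary with a fluorescence-minus-one control.

Apply this gate to every well, and report each donor's difference in CD69 between IL-2-coated and control particles.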